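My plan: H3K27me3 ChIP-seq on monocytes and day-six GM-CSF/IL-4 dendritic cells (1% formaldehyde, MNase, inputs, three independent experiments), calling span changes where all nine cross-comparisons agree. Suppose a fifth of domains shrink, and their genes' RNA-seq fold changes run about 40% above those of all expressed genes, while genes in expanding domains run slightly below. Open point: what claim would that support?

My first question is how easily noise passes the calling rule. Nine comparisons from three samples per state aren't independent, and agreement simply means that all three dendritic spans fall below all three monocyte spans. With no real difference, that happens roughly one time in twenty. A fifth of domains is four times that rate, so some individual calls will be wrong, but chance is unlikely to explain the set. Random false calls would also dilute the expression difference.

Could a consistent difference in MNase digestion or ChIP efficiency make dendritic domains look shorter? It could trim weak edges, and inputs wouldn't fully correct that, so I would compare spans at matched depth and treat the exact fraction as approximate. But a general loss of sensitivity doesn't readily explain shrinking and expanding domains tracking opposite shifts in an independent RNA measurement.

I also wonder whether marked genes simply start low and have more room to rise than expressed genes overall. If that were the main effect, I would expect genes in expanding domains, which are also marked, to drift upward too. They run slightly below the reference, which argues against it. Comparing with stable-domain genes of similar starting expression would refine the size of the effect using data already in hand.

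I would claim that monocyte differentiation into dendritic cells is accompanied by contraction of roughly a fifth of H3K27me3 domains, and that contraction is associated with a modest relative increase in expression, about 1.4-fold or 0.5 log2 units. Expansion is associated with at most a slight relative decrease. That is an average association across genes. It doesn't show that every affected gene switches on, or that losing the mark causes the increase, since transcription can itself drive loss of H3K27me3.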